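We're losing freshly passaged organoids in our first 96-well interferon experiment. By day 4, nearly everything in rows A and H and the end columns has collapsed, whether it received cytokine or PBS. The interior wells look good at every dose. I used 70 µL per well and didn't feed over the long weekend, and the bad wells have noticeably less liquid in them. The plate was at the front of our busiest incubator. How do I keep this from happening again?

This is almost certainly evaporation. The outer wells lost enough water to concentrate the medium, which explains why the PBS controls died too. A small volume, a long gap and frequent door openings all contributed.

For the next plate:

- Use only the inner 60 wells, and fill the outer 36 with 200 µL sterile PBS or water.
- Increase the medium to 150 µL, or 200 µL before a weekend.
- Feed every two to three days with fresh interferon, and arrange cover for long weekends.
- Keep the plate towards the back of a quieter incubator, and check that the water pan is full.
- Scatter doses and controls across the interior so that position can't mimic a treatment effect.

To check the fix, leave a mock plate there over a weekend and compare the volumes in B2 and a central well. If it still dries, or you need all 96 wells, use a gas-permeable seal under the lid, a plate with a fillable moat, or a vented humidified box.

Treat this run's interior wells as pilot data. Rows B and G and columns 2 and 11 may also have lost some volume, so compare them with central wells at the same dose before choosing concentrations for the repeat.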